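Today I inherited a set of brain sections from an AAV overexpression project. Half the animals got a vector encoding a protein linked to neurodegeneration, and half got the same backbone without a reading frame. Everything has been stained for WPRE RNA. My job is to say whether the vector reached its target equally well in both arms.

I should score how far the label extends, because intensity could make good null injections look inadequate. I expect faint specks from the null and filled cells from the coding vector, even if the null dose was larger and the protein killed neurons.

I will threshold against uninjected tissue to keep single specks, encircle the labeled cells, and calculate the share of the target enclosed. Claiming equal amounts would take vector DNA from before degeneration. Since support for this pattern is thin, I will first look closely at a few counterstained sections.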